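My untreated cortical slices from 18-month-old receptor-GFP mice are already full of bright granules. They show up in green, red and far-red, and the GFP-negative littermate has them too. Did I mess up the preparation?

No, that's almost certainly lipofuscin, an autofluorescent pigment that builds up in aging neurons. The broad spectrum and the GFP-negative littermate give it away.

- For fixed slices, quench after staining with 0.1% Sudan Black B in 70% ethanol for 5 to 10 minutes. TrueBlack is better if you need far-red. Either can dim your signal, so test a spare section and boost with anti-GFP if needed.
- For live slices, use a narrow GFP window, around 500 to 530 nm, and mask granules using the far-red image. Spectral unmixing against the littermate is better if overlap is heavy.

Process all groups identically, and be cautious about scoring lysosomal receptor, since masking can remove real GFP there too.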